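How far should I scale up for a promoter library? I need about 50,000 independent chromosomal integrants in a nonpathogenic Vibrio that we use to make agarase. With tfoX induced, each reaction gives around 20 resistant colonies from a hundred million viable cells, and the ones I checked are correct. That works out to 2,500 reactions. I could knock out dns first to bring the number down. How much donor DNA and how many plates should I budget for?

Budgeting for 2,500 reactions treats your current yield as the strain's ceiling. TfoX needs a partner regulator, QstR, to activate DNA uptake fully, and rare genuine colonies could mean that QstR is scarce. Testing this takes just a new plasmid, so do it ahead of the knockout. Clone qstR behind tfoX under the same inducible promoter, then run both plasmids and empty vector in replicate with equal donor. Compare resistant colonies per viable cell. Hundredfold improvement is possible but thinly documented. Budget for 50,000 divided by your newly measured integrants per reaction.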